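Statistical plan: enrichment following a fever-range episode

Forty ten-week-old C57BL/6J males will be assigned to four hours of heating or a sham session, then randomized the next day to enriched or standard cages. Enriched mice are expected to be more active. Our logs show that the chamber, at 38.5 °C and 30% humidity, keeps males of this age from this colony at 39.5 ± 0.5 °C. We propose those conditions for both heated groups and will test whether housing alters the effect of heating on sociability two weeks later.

All heated animals will use the established 38.5 °C setting. Separate calibration, beginning several degrees lower, would be needed if we introduced another strain, since the air temperature that produces a given body temperature can vary between strains by roughly 5 °C. Here every mouse matches the strain, sex and age already verified in this chamber. Housing changes only after exposure, so any resulting difference in activity cannot affect the heat received. No additional pilot is needed.

Sessions will follow routine practice, with transponder checks, approved stopping criteria, saline for heated and sham animals, and stepped cooling. Achieved body temperatures will be summarized by group, and any excursions or removals will be listed.

Sociability will be analysed in a mixed model with heating, housing and their interaction as fixed effects and cage as a random effect. Each combination will be spread over several cages, and scorers will be blind to allocation. The interaction estimate and its 95% confidence interval will show how far enrichment modifies the effect of the episode.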